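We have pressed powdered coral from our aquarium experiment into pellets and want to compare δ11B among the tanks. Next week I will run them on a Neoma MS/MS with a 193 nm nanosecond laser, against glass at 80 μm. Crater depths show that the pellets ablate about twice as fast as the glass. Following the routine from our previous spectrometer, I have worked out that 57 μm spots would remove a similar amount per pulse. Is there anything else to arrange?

Use 80 μm on the pellets too. Balancing the ablated mass helped on older spectrometers, but on this one equal diameters perform best, even with a twofold difference in ablation rate. At 57 μm you would probably see no resolvable bias, yet you would give up about half your signal for nothing.

Clean the skimmer cone, then ablate everything in spot mode at 4.5 J/cm² and 12 Hz. Check that your weakest pellet supplies around 40 mV of 11B on 10^11 Ω amplifiers. If it falls short, open both beams together, staying within 10 μm. Widening only the pellet beam would raise δ11B, although your old instrument may have taught you to expect a drop.

Include reference pellets spanning your B/Ca range, and require agreement with accepted values within combined uncertainty. Experience with this behaviour is still limited, so also run one homogeneous pellet in triplicate at 57, 80 and 120 μm against 80 μm glass. Subtract the 80 μm mean from the others, making sure you can resolve shifts below 1‰.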